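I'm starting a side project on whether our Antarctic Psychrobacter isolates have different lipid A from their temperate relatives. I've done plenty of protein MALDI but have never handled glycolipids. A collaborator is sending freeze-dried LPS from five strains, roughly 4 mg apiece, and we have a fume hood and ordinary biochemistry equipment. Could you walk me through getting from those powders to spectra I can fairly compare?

Release the lipid A with mild acid, extract it and run negative-ion reflector MALDI. Practise on commercial E. coli LPS and check cleavage on a little of each strain first, then process all five together, using 1 mg portions on three separate days. Handle chloroform in the hood, in glass with PTFE-lined caps.

- Sonicate each portion in 0.9 mL of 50 mM sodium acetate, pH 4.5, and heat at 100 °C for 30 to 60 minutes.
- Cool, add 1 mL each of chloroform and methanol, vortex and spin at 2,000 × g for 10 minutes.
- Collect the lower phase, re-extract with 1 mL chloroform, wash the pool with 1:0.9 methanol/water and dry under nitrogen.
- Dissolve in 100 µL of 2:1 chloroform/methanol. Spot 0.5 µL with an equal volume of norharmane, 10 mg/mL in the same solvent.
- Calibrate and acquire m/z 1,000 to 2,500 from three spots, keeping laser power just above threshold.

Hexa-acylated E. coli lipid A appears near m/z 1,796. Even related strains can cleave unequally, so check that the LPS bands disappear on silver-stained SDS-PAGE beside untreated material. If they persist, try 1% acetic acid with 1% SDS, sampling hourly for up to four hours and doubling both if needed. Use the mildest treatment that works, then dry and wash out SDS with acidified ethanol. Stronger acid can strip phosphate, so confirm those spectra by a second hydrolysis method.

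Compare relative intensities, looking for shifts of 14 or 28 (chain length), 2 (unsaturation) and 80 (phosphate). Ask your collaborator how the cultures were grown, because temperature itself remodels lipid A and could masquerade as an Antarctic trait.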